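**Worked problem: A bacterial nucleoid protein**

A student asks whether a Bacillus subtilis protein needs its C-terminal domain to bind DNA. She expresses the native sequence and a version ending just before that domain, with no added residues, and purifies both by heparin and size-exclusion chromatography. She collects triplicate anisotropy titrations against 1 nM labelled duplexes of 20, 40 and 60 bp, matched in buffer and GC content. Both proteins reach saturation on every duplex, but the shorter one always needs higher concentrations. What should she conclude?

She can compare the affinities directly and conclude that the domain contributes to binding.

Deletion experiments can mislead when the proteins are fusions. A tag may cover a secondary DNA contact that matters little until the main domain is removed, so that even an identical tag penalizes the truncation more. That situation calls for removing or relocating the tag. Here, however, both proteins have no added residues. There is no tag to interfere, and building fusions as controls would answer nothing. Her probes also already span several lengths.

The ordinary analysis proceeds as follows.

1. Fit each titration. Provided that the probe concentration is well below KD and a simple binding curve describes the data, use r = r0 + (rmax − r0) × [P]/(KD + [P]), where r is anisotropy and [P] is protein concentration. Use the quadratic binding equation if KD approaches the probe concentration.
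2. Inspect the residuals. Longer duplexes may hold several proteins, in which case the midpoint should be reported as an apparent KD.
3. Calculate R = KD(shortened)/KD(native) separately for each duplex, with an uncertainty derived from the replicates. A ratio above one beyond that uncertainty shows that the deletion weakens binding.
4. Present the three ratios side by side. Averaging them would conceal any dependence on the room available for multiple contacts.
5. Compare oligomeric states, starting with the size-exclusion profiles and adding light scattering if they are ambiguous. A domain can strengthen binding by holding subunits together as well as by touching DNA.
6. Match the wording to the outcome. A required domain is one without which binding is lost, whereas this truncation still saturates every probe.

Her report should state that the C-terminal domain increases affinity by the calculated factors, and that the remainder of the protein can bind DNA by itself.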